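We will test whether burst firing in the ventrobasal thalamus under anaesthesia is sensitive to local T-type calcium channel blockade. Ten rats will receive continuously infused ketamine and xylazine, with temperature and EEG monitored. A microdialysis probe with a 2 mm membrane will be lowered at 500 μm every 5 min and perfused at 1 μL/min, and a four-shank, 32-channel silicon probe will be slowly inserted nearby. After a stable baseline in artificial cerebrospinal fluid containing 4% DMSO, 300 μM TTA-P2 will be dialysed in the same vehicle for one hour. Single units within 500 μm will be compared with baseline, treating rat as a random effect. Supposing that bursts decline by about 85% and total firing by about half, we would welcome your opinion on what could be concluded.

The telling detail is that bursts fall much further than total firing. Thalamic bursts ride on low-threshold calcium spikes generated by T-type channels, whereas tonic spikes do not require them. Because bursts supply many of the spikes under ketamine and xylazine, removing most of them could readily halve overall firing.

Could damage from the two probes produce the same decline? It would have to appear after the baseline, deepen during dialysis and preferentially remove bursts. Acute injury is greatest around insertion, which is slow here, and continuing deterioration should show as a drifting baseline. A glial scar takes days to weeks to form. Neither is a credible explanation for an 85% loss within an hour of stable recording. The vehicle is unchanged throughout, and the EEG tracks anaesthetic depth.

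You could conclude that ventrobasal bursting under this anaesthetic depends strongly on local T-type channels. The remaining bursts are compatible with incomplete block, since tissue concentration is well below that of the perfusate and falls with distance from the membrane.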